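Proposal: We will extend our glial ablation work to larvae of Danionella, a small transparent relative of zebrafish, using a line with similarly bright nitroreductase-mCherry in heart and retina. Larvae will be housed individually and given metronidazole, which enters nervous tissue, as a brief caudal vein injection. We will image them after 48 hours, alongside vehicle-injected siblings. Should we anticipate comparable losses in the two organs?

Review: The proposal establishes that the drug can get into both tissues, but one of them lies between the injection site and the other. Being accessible is different from receiving an effective dose. A short pulse carried by a flow spreads out and weakens, so its first destination may experience a peak that later ones never see.

Venous blood will carry your pulse through the heart before any reaches the eye. A forecast of equal losses may therefore overstate retinal ablation, and an intact retina could lead you to reject the line as defective.

In young zebrafish, this route can ablate cardiac cells without detectably reducing the fluorescence of retinal cells with the same transgene, so delivery can provide selectivity that the promoter lacks. First-pass exposure is the probable reason, though it is unmeasured and partial retinal loss remains possible. For Danionella, this is grounds for a test and no more.

Add a dose series with about eight larvae per group, and don't omit doses merely because their whole-body average looks too low. Calculate background-corrected loss against vehicle separately for each organ. Include a bathed group, which should lose retinal signal if the enzyme works there. If injection then depletes mainly the heart, use the lowest effective dose for cardiac experiments, and reserve bathing for removing both populations.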